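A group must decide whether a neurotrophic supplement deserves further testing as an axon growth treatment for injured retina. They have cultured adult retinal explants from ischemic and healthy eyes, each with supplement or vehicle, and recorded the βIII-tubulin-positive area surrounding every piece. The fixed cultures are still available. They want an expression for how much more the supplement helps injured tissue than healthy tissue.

Labeled area comprises axons plus tubulin-positive glia, counting overlaps once: T = A + G. Hence ΔT = ΔA + ΔG. Ischemia raises G by increasing Müller cell and astrocyte migration. The supplement might change G too, so subtracting vehicle need not cancel it.

Separating the terms requires a second label. Co-stain for GFAP and define N as the number of thin, continuous, tubulin-positive, GFAP-negative fibers crossing 200 µm from the edge, scored blind with overlaps resolved confocally. Using retina averages, the extra benefit is [N(supplement) − N(vehicle)] in ischemic tissue minus the same difference in healthy tissue.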